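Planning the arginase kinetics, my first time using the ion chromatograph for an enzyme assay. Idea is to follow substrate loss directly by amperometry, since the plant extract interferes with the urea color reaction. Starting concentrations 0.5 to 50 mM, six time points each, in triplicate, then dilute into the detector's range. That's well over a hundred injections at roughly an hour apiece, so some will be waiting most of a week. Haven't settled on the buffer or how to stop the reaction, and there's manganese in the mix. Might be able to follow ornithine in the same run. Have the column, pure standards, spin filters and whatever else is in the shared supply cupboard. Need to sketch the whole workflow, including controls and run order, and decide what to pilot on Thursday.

I'd measure ornithine formation, since small substrate losses are imprecise and arginine elutes near the void with Tris and glycerol.

- Desalt the extract and preactivate with 1 mM MnCl₂. Assay at 30 °C in 25 mM carbonate, pH 9.5, watching for manganese precipitation.
- Sample over 20 minutes, staying below 10% conversion. Quench in an equal volume of 0.2 M HCl, pass through rinsed spin filters and freeze.
- Include time-zero, boiled-extract and no-substrate controls.
- Thaw and dilute daily, randomizing order, with a standard and blank every ten injections.
- Use polypropylene vials throughout. Unwashed glass can add a peak under arginine that grows as vials wait, masking substrate loss.

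On Thursday, test 0.5 and 50 mM for linearity, quench stability and ornithine resolution from excess arginine. Run water blanks in your vials too, and reinject them on Monday. If it's linear, three time points will do. If resolution fails, use Chinard's ninhydrin assay for ornithine.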